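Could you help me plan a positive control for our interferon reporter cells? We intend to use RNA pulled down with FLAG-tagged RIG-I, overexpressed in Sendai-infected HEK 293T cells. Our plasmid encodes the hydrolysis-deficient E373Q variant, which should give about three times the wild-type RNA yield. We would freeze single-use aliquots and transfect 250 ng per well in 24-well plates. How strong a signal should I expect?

Your control depends on a limited amount of bait collecting one thing from a crowded mixture. Whenever binding sites are shared, more occupancy by one species can mean less by another. Drug transport offers a possible example: a second substrate can slow export of the first through the transporter OCT1, perhaps by accumulating inside the cell and blocking the inner site.

In your cells, host and viral RNA share RIG-I, which uses ATP hydrolysis to let go of host duplexes. E373Q probably stays stuck on ribosomal RNA, leaving little protein for viral ligands. Your control would then make healthy reporter cells look unresponsive.

Expect a signal near background. If the extra RNA merely diluted the viral material, you would keep a third of the activity per nanogram, but RNA recovered with this mutant is essentially non-stimulatory. Make the stock with wild-type RIG-I, despite the smaller yield. Before freezing it, run a dilution series starting at 250 ng per well, alongside RNA from an irrelevant-protein pulldown of infected cells, and choose a dose clearly above that background.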